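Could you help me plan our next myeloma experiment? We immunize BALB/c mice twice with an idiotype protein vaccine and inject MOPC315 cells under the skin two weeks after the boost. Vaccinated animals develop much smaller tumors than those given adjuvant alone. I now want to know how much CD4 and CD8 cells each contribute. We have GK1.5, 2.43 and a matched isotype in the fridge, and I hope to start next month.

Start at the cytometer. MOPC315 reportedly expresses CD4 despite being a plasma cell tumor, so GK1.5 could suppress it while removing protective T cells, making those cells look unnecessary. The evidence is thin and the effect's size is unknown, but isotype controls and confirmed depletion cannot exclude it.

1. Stain your actual challenge stock with GK1.5 and 2.43. Include Fc block, a viability dye, the isotype and splenocytes as a positive control. Also stain tumors from untreated mice, gating out host lymphocytes. These results determine the design for each subset.

2. Compare each antibody with isotype in unvaccinated mice. Slower growth could reflect direct action or regulatory T cell removal. If it persists in hosts lacking T cells, direct action is likelier.

3. If the tumor carries CD4, change the CD4 experiment. I would transfer negatively selected T cells from vaccinated or control donors into naive mice before challenge. That tests sufficiency, while comparing transfers with and without CD4 cells tests necessity. Alternatively, knock CD4 out of the tumor and confirm that growth and vaccine protection remain while the direct antibody effect disappears. CD4-deficient hosts are another option, although priming also changes. Each route needs validation. Simply injecting earlier is unreliable because antibody lingers.

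4. For a target the tumor lacks, cross vaccine or adjuvant with depletion or isotype. For CD8, try 100 µg every other day for two weeks, beginning two days before challenge, and then weekly. Adjust to measured depletion.

5. Under each antibody, calculate protection as mean log burden in controls minus that in vaccinated mice. The subset's contribution is protection under isotype minus protection under depletion. Depleted controls must grow tumors well above the detection limit. This calculation cannot reliably correct for direct killing.

If protection holds or improves under GK1.5 and direct action remains possible, report the CD4 contribution as undetermined.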